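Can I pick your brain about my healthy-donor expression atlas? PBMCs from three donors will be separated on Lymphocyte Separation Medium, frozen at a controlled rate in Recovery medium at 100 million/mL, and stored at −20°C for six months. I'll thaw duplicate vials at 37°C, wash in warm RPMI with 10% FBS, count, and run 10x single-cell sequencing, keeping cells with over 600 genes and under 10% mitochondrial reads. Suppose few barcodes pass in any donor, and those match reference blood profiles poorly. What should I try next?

I'd collect new PBMCs and store them in vapour-phase liquid nitrogen, below about −135°C. Six months at −20°C is by far the likeliest cause of that result, and I'd change it now if you haven't started.

Would freezing alone distort the profiles this much? Properly cryopreserved PBMCs show some stress-gene induction and some loss of fragile subsets, but they usually give thousands of readily identifiable cells. The difference here is the holding temperature. At −20°C, a DMSO-containing medium is only partly frozen, so the cells sit in concentrated salt and cryoprotectant while ice crystals grow and degradation continues. Controlled-rate cooling can't protect them from months of that. I'd expect most to be dead or leaky on thawing.

That fits both observations. Leaky cells lose cytoplasmic RNA, so they fall below 600 genes or exceed the mitochondrial cutoff. The few barcodes that pass are likely to be unrepresentative survivors or debris mixed with ambient RNA, hence the poor reference matches. All three donors failing also points to their shared handling.

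I'd thaw one spare vial and check it with acridine orange and propidium iodide, since a total count can hide how many cells are dead. I wouldn't loosen the filters, sequence deeper or rely on dead-cell removal. None of those restores lost RNA or missing cell types, and an atlas needs representative cells.

For the new samples, I'd freeze at about 1°C per minute to −80°C and transfer to nitrogen within a day or two. I'd also drop to a more usual 5–20 million cells per mL, though density is the lesser issue. Pilot one donor, comparing fresh cells with an aliquot stored for a week or two, and aim for at least 80–90% viability before loading. If the gene counts and major cell populations agree, go ahead with the remaining donors.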